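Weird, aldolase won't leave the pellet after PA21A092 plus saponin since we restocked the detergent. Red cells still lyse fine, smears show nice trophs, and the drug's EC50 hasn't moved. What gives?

The new saponin is the likeliest culprit. It's a variable plant extract, so the same weight from another product or lot can have quite different activity. Red cells are rich in cholesterol and lyse easily, so a weaker batch can clear them yet fail to open the drug-treated parasite membrane. Your unchanged EC50 and healthy trophs argue against the drug or the culture, so test the saponin before raising the drug dose.

Split one synchronous culture (30 to 34 hours, normal-sodium medium) between DMSO and your previously working PA21A092 dose for two hours. Extract each with fresh saponin at 0.5, 1, 2 and 5 times your usual concentration, holding cell number, volume, time and temperature constant. Include the old lot, or a borrowed one that works, and a 1% Triton X-100 sample as a control for complete release. Blot equal cell equivalents of the pellets, which avoids the haemoglobin in the supernatants.

- If the old lot or more saponin works, it's the batch. Use the lowest concentration that releases aldolase from treated parasites while the DMSO controls retain it.
- If the new lot never works, or only at doses that also empty the controls, its composition is unsuitable. Compare the plant source and sapogenin content with the old bottle, order a match, and test that too.
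- If neither lot works but Triton does, check for rings, which resist sensitisation, then the handling. Sensitisation reverses after drug removal, so keep the drug in any washes and extract promptly. Also check that the packed cell volume hasn't crept up, since red cell membranes soak up saponin. Only then try more drug, as release can need far more than the growth EC50.
- If even Triton leaves most of the aldolase behind, suspect carryover or a saturated blot. Wash the pellet once more and load less.

If you need samples before you can find a good lot, isolate parasites with saponin and titrate digitonin, starting around 0.01 to 0.1%, with an organelle lumen marker to catch over-extraction. That releases cytosol, though it won't substitute for a readout of PfATP4 inhibition.

Once a lot works, buy enough to finish the project and freeze single-use aliquots.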